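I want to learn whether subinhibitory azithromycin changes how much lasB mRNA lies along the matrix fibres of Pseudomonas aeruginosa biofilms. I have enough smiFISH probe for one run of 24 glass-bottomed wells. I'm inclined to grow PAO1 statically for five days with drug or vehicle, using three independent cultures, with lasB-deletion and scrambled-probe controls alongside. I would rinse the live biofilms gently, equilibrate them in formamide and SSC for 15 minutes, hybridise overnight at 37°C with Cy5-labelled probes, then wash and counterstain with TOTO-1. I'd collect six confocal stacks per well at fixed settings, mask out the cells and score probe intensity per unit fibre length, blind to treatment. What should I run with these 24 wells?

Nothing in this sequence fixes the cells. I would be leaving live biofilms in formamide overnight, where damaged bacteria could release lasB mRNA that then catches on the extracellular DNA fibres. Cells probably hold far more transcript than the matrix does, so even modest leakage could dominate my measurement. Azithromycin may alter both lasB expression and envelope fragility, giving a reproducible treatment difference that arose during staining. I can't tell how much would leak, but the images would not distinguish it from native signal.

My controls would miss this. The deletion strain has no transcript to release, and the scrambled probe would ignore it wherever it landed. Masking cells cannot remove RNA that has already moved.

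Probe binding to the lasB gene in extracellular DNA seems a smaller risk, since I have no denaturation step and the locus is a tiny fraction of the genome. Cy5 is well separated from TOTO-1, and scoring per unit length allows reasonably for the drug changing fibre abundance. If pairing keeps the gene hidden from my probes, though, could whatever holds the transcript on the fibre hide it too? Reasoning only raises that possibility. It took experiments, only a few so far, to indicate that the DNA does mask the RNA, and that fibres give almost no lasB signal without mild DNase treatment. Both arms could come out dark, and a short dose series would expose the cause.

I'll treat unfixed biofilms with 0, 0.05 or 0.1 mg/mL RNase-free DNase I for 30 minutes at 37°C, then rinse and hybridise. Three cultures, two treatments and three doses take eighteen wells. The other six provide a deletion and a scrambled-probe control at each dose. I'll compare drug with vehicle at the lowest dose giving clear signal on continuous fibres, with culture as the replicate.

Leakage remains possible, so I'll also probe the abundant cellular RNA ssrA in another colour, and distrust lasB signal wherever ssrA coats the fibres too.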